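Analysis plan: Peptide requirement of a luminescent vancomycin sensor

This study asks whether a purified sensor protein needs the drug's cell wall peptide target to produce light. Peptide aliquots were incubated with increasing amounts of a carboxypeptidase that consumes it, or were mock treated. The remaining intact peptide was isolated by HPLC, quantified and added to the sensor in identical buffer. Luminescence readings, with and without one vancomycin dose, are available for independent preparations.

We will compare signals at the fixed dose and interpret a decline with decreasing peptide as target dependence.

That interpretation is unsafe when a target-consuming enzyme is overproduced inside reporter cells. Its activity can then reduce output generally, despite normal growth, and a drug-specific shift in half-maximal dose is needed. Here, the peptide was repurified before it met a cell-free sensor. Neither the enzyme nor its products enter the assay, and there is no pathway to disturb. Additional strains and control-drug curves are therefore unnecessary.

For each sample, we will subtract the matching drug-free reading and divide by the corrected signal of the mock-treated sample. We will regress this relative response on measured peptide concentration, with preparation as a blocking factor, using a saturation curve if the response levels off. We will report the effect and its 95% confidence interval.

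Target-abundance experiments have given mixed results across laboratories, so the conclusion may not extend beyond these conditions. The analyst should check that every preparation shows the same trend.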